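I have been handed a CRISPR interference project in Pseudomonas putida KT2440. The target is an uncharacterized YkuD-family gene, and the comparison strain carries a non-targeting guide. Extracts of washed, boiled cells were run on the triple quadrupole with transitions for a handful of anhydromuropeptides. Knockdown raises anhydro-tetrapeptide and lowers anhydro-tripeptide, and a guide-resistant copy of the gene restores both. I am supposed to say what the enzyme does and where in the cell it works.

These fragments are pieces of old wall, so they arrive with whatever stems the wall had. Silencing a cytoplasmic L,D-carboxypeptidase would leave them untrimmed. Silencing a periplasmic L,D-transpeptidase would leave fewer tripeptide stems in the wall to begin with. Both fit the shift and the rescue, and boiling has mixed the compartments.

First I will add transitions for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide and reinject the extracts. If cytoplasmic trimming has failed, Mpl will attach untrimmed peptide to UDP-MurNAc, so the tetrapeptide precursor should build up while the pentapeptide precursor falls. Transpeptidase loss should cause no such buildup.

Next I will digest sacculi with muramidase. Fewer 3-3 cross-links, tripeptide stems and glycine-exchanged stems would indicate a transpeptidase, as would weaker side-wall labeling with a fluorescent D-amino acid. Carboxypeptidase loss should preserve labeling and may raise 3-3 links while lowering total cross-linking. I will calculate that total from molar percentages as dimers + 2 × trimers + 3 × tetramers.

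Then I will put both guides into a strain lacking the importer AmpG and analyze cells and supernatant. A cytoplasmic enzyme cannot trim fragments that never reach it, so its knockdown should stop affecting anhydro-tetrapeptide. UDP-tetrapeptide should also drop below UDP-pentapeptide, though some may remain. An anhydromuropeptide difference that survives suggests action before import.

Finally, I will check location with signal-peptide prediction and a fluorescent fusion that I have shown to be intact and functional. I will assay purified protein beside a known carboxypeptidase, looking for conversion of disaccharide-tetrapeptide to tripeptide with pentapeptide left untouched.

These expectations rest on limited evidence from another species. Incomplete knockdown, redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that rejects tetrapeptides could blur them, so I want the tests to agree. For now, I can report only that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.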